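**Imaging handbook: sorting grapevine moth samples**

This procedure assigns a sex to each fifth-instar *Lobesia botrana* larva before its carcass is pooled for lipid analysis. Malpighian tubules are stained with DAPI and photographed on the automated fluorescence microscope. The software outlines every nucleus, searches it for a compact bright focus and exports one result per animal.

The usual rule labels animals without a focus as male, but this puts females into male pools. Their W chromatin body can be tiny or absent in large fifth-instar nuclei, and better optics cannot recover an absent body.

1. Identify testes or ovaries while removing the tubules, because gonads reveal sex regardless of chromatin packing.
2. Leave negatives unpooled unless their gonads were identified, since good staining does not prove maleness.
3. When a project must rely on imaging alone, use third instars alongside known females, because the body is clear at that age.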